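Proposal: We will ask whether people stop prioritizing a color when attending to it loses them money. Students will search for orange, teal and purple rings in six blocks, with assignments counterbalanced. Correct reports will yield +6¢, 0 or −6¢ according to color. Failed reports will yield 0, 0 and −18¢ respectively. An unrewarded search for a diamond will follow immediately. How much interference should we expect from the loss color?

Review: The conditions are labeled by what success pays, but failure pays differently across them. An action's worth depends on what would have happened without it, and the lesser of two fines can be well worth working for. Success here is worth 6¢ on gain trials and 12¢ on loss trials. I would therefore expect clear capture by the loss color, plausibly as much as by the gain color, and probably because finding it is reinforced. The authors would wrongly take this as showing that attention persists despite its cost.

Their question requires that losses fall only on correct reports, with all failures scored as zero. I recommend 80% −10¢ and 20% +10¢ for loss, the opposite for gain, and nothing for neutral. They should then expect a small gain effect, and little or no slowing by loss relative to the trained neutral color.

The heavy fine isn't needed to sustain effort, since participants told only that they may win or lose money largely keep trying. The remaining shortfall in correct reports should be removed by always presenting the color that has the fewest. The authors should also ask participants to explain their earnings, and test whether mentioning color interacts with distractor condition, as a check on intentional skipping.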